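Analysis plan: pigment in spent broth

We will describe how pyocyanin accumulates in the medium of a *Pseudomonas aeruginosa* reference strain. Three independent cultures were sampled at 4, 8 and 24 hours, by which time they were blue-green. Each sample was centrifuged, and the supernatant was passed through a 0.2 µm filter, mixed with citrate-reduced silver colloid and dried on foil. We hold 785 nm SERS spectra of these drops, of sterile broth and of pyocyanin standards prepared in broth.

The samples were filtered before they met the silver, so the drops contain no cells. This settles how they should be read. When washed bacteria are dried with colloid, they appear to release their contents, and pyocyanin can then dominate on a schedule unrelated to broth colour. That process requires cells in the drying drop. Our spectra report material already dissolved in the medium, which is what we want to follow.

We will therefore use an ordinary calibration.

1. We will apply one baseline correction throughout and average positions around each dried ring.
2. We will confirm pyocyanin against the whole standard spectrum, including bands near 1350, 1560 and 1600 cm⁻¹, and choose a band with little interference from sterile broth.
3. We will plot its area against standard concentration and read the samples within the working range, diluting in sterile broth and remeasuring any above it.
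4. We will report the mean and spread across cultures at each time.

A rising concentration will be interpreted as accumulation in the medium. No controls for release from drying cells are needed.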